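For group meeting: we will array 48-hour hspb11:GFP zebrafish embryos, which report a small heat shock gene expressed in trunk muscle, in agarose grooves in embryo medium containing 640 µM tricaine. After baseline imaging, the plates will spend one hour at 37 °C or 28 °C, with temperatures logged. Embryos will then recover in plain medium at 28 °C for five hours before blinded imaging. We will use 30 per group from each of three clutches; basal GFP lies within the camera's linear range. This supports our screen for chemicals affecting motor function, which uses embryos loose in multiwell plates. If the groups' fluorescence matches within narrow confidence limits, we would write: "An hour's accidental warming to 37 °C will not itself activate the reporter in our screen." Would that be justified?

The design could support an informative negative result. Logged temperatures would expose inadequate warming, three clutches and blinding guard against chance and bias, and a baseline within the linear range leaves room to detect an increase. Five hours should allow an acute response to produce fluorescent GFP.

If warming is harmless to the screen, the groups will match. But could they also match if warming does activate the reporter in screening embryos? That would require a difference between the two settings, and there is one: the test embryos are anaesthetized while warm, whereas those in the screen are free to move.

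Tricaine blocks sodium channels and, at 640 µM, suppresses nerve-driven contraction. This need not prevent a direct response to heat. However, a stress gene in trunk muscle may also respond to contraction and the accompanying calcium load, which is presumably why it suits a motor-function screen. Warming could make loose embryos hyperactive and induce the reporter through that route. Recovery in plain medium would not reveal this, because movement returns only after the heat has gone. Giving both groups tricaine does not help either, and narrow confidence limits would establish only that immobilized embryos do not respond.

The proposed sentence would therefore not be justified by this design. I recommend running the hour at 37 °C or 28 °C with embryos loose in the screen's multiwell plates, in tricaine-free medium. Reserve anaesthesia for imaging, and confirm that movement has returned after the baseline images before warming begins. Matching fluorescence would then support the statement for this stage and readout time.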